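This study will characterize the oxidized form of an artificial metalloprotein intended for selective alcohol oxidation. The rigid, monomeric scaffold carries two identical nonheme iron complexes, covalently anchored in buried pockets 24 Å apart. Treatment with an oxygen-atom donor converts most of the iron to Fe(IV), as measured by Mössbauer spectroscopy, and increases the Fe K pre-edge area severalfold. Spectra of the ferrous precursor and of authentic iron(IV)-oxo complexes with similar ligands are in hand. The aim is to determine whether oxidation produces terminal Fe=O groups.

We will assess terminal oxo formation by direct comparison with the reference pre-edges. Such a comparison can mislead when two irons share oxo bridges, since unequal bridging bonds can create as much 3d–4p mixing as a terminal oxo. These irons are fixed 24 Å apart and cannot share an oxygen. Each will therefore be treated as a mononuclear site, with no need for bridged models or an Fe–Fe distance measurement.

All spectra will receive the same energy calibration and edge-jump normalization. Using the Mössbauer Fe(IV) fraction x, we will recover the product spectrum as [sample − (1 − x) × precursor]/x. We will fit the product and standards with a common background procedure and report each pre-edge's area, shape, and intensity-weighted energy. Areas will carry an uncertainty of no less than 10%, increased as needed for error in x.

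If the product agrees with oxo standards of comparable spin state and coordination, and clearly exceeds the precursor in area, we will assign terminal Fe=O groups. The reported area will represent an average over the oxidized sites.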